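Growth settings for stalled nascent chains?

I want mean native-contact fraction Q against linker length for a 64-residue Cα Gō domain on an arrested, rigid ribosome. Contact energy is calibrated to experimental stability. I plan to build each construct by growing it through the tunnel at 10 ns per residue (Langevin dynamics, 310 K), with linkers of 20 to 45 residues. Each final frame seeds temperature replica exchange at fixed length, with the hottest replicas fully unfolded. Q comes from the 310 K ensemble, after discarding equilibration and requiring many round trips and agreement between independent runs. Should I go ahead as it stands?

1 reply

The thing to settle is whether anything from the growth stage can survive into your final average. Ten nanoseconds per residue is millions of times faster than translation in nominal time, and even allowing for accelerated coarse-grained dynamics, the chain may finish growing out of equilibrium. That would matter if you measured Q along the growth trajectory. You only take a starting frame from it, though, and an arrested chain at fixed length is an equilibrium problem. Repeated unfolding and refolding erases the initial fold.

The most plausible exception is a trap that heat cannot remove. Your ribosome stays rigid at every temperature, so a chain pushed into a side crevice could have low Q while remaining wrongly threaded. But a tethered chain extended bead by bead has time to relax locally in 10 ns, and a Gō model ordinarily offers little attraction to hold it in such a pocket. A sporadic jam would also alter folding at that length and show up as disagreement between independent runs, which you already test.

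Sampling should be hardest at intermediate linkers, where the domain just manages to fold in the vestibule and folded and unfolded states compete. For a 64-residue Cα model, that is normally well within reach of replica exchange. Many round trips through fully unfolded states, with equilibration discarded and the 310 K averages agreeing, are the appropriate evidence there.

Finally, the linker length at which Q rises depends on the balance between intrinsic stability and confinement, so an arbitrary contact energy could shift the whole curve. You have calibrated that against experiment. The unphysical temperatures of the upper replicas do not bias it either, because the exchange criterion preserves the 310 K distribution.

Yes, go ahead as it stands. I am confident that the growth rate will not materially affect the converged Q curve for this model, and slower growth would only spend computer time on a history you then discard.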